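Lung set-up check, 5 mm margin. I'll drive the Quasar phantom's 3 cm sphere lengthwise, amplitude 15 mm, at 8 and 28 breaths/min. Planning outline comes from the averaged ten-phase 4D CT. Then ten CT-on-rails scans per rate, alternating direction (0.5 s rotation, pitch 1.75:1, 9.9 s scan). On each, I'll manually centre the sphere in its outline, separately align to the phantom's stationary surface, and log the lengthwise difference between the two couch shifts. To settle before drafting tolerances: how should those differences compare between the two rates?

Subtracting the two couch shifts cancels the phantom's placement error, but it does not cancel the sphere's displacement during imaging. The outline represents a whole breathing cycle, whereas each helical scan records the sphere only while the imaging plane crosses it. The 9.9 s duration exceeds both breathing periods, 7.5 s and 2.1 s, but is not the relevant averaging time.

Assuming 10 mm collimation, the gantry advances at 35 mm/s, giving a plausible scan length of about 35 cm. It crosses a 3 cm sphere in roughly 0.9 s, which is about a ninth of a slow breath but two fifths of a fast one. At 8 breaths/min, the image is nearly a snapshot, often taken near an extreme, where the sphere lingers. At 28 breaths/min, its two ends are recorded at substantially different phases. The image is stretched or compressed, but its midpoint tends to lie nearer the mean position.

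The size of this advantage depends on gantry speed. With 20 mm collimation, both scans would be closer to snapshots and the gap would narrow. Alternating direction can balance a directional bias, but cannot remove the phase error in an individual scan.

The differences should therefore be larger and more widely scattered at 8 breaths/min, although the signed means should tend towards zero at both rates. For motion of ±15 mm at the assumed gantry speed, rough estimates are typical absolute differences of 9 mm, reaching 14 mm, at the slow rate, against 5 to 6 mm, reaching 9 mm, at the fast rate. If 15 mm is peak-to-peak, these fall to about half or somewhat less, and slow breathing still often exceeds the 5 mm margin. Tolerances should use the individual absolute differences, and centring on a single free-breathing scan should be replaced by stationary-landmark alignment with a 4D or time-averaged check of target position.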